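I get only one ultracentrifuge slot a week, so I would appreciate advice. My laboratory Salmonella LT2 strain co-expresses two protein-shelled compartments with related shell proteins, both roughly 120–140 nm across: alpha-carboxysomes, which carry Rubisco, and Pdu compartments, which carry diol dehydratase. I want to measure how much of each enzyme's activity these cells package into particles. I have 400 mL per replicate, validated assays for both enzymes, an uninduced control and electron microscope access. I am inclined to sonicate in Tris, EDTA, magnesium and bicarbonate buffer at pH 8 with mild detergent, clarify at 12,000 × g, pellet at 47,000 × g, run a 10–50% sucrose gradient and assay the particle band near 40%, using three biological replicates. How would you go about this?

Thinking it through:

Activity in the final band reflects both what the cells packaged and what survived purification. Sonication in Tris, EDTA, magnesium and bicarbonate followed by sucrose is an alpha-carboxysome procedure, and those particles tolerate it well. Using it for both enzymes requires Pdu compartments to survive about equally well.

That is doubtful. Pdu compartments are more fragile and are normally released with lysozyme and gentle detergent in buffer containing potassium chloride, magnesium and 1,2-propanediol, which also stabilizes diol dehydratase. The proposed procedure adds shear while omitting the salt and substrate. Enzyme released from broken shells would largely stay in the 47,000 × g supernatant and be discarded. The band could then show abundant Rubisco and little dehydratase even if both were fully packaged. Three replicates would repeat that bias, and the uninduced control would not expose it.

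Microscopy of the band offers little protection, since surviving carboxysomes would look much like the expected mixture of similarly sized particles. Related shell proteins might also form hybrids, and the two populations might overlap in sucrose. Neither overlap nor mixing defeats this measurement, because the assays distinguish the enzymes whichever particle carries them. The centrifuge limit is also manageable, as particles this large pellet in an ordinary high-speed centrifuge.

Selective loss of Pdu compartments is a likely enough risk to change the plan, although its size is uncertain. Split each culture into two 200 mL halves. Take one through the proposed procedure for Rubisco, running the three gradients in one slot. Lyse the other with lysozyme and mild detergent, without sonication, in Tris at pH 8 with about 500 mM potassium chloride, 12.5 mM magnesium chloride and 1.5% propanediol, then clarify briefly and pellet at 20,000 × g for dehydratase. As the one precaution, assay both enzymes in each whole lysate, supernatant, pellet and band, reporting particle activity as a share of starting activity alongside total recovery, so that purification losses remain visible.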